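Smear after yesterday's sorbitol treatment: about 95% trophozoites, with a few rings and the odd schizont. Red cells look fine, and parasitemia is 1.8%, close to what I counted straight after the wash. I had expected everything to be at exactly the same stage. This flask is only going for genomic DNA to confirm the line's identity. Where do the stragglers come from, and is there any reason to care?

There's no reason to care. About 95% trophozoites is a good result from a single sorbitol treatment, and the flask is fine for DNA.

Sorbitol lyses red cells whose parasites are old enough to have made the host membrane permeable, so it spares everything from newly invaded rings to those about 18 hours old. A day later, the survivors span roughly 24 to 42 hours. Most are trophozoites, while the oldest have become schizonts. Your rings are either the youngest, slowest survivors or the offspring of a few mature parasites that escaped lysis. The steady parasitemia fits too, since it won't rise until the main population bursts and reinvades.

Stage has no effect on genotype, and mature parasites give more DNA because they are replicating their genomes. I'd harvest today. A 10 mL culture at 2 to 4% hematocrit and your parasitemia is ample for PCR or microsatellite typing. Pellet the cells, lyse them in about 0.1% saponin in cold PBS for 5 to 10 minutes, and spin at around 3,000 g for 10 minutes. Wash until the supernatant is no longer red, since heme inhibits PCR, then use a blood DNA column kit or store the dark pellet at -20 °C. If you have reference DNA for the line, run it alongside for a direct comparison.

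If a later experiment needs tighter timing, purify schizonts on Percoll, let them invade fresh cells for three to four hours, and then treat with sorbitol. For now, just keep a little of this culture going and freeze it at the next ring stage, so that you have stocks from the population you verified.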